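On a quick reading, I'd take two soils at the same percentage of water capacity to be equally moist for an earthworm. They aren't. Fine pores in natural soil withhold water, so the percentage chosen for artificial soil can leave worms too dry. Each soil needs its own retention curve.

My other reading concerns brain vascular lesions induced in newborn mice. A vector dose that looks modest for gene delivery gives dozens where only a few are wanted, since ordinary doses aim at many cells. Newborn vessels may also be unusually susceptible.

In both, a respectable figure turns out to belong to the job for which it was devised. Now for my own job.

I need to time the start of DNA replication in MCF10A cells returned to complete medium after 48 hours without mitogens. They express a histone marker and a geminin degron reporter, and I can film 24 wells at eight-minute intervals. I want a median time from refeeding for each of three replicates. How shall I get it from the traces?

I could equate the reporter's rise with entry, but that equation belongs to cycling cells. They are my artificial soil, or my routine gene delivery. Equal reporter readings needn't mean equal progress, any more than equal percentages mean equal available water.

Neither reading tells me the error's direction. For that I need the specific finding that released MCF10A cells show detectable EdU only about an hour after onset, for reasons not settled. All three medians would be early, however well they agreed.

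The evidence is slim, so I'll make my own curve. I'll fit each onset as the bend between two straight lines, in both released and cycling wells. While many cells are entering, I'll pulse companion wells with EdU for 10–15 minutes and fix immediately. Using 20–30 minute bins of over 50 cells, I'll find how long after onset the median stays above reporter-low G1 cells, expecting about zero for cycling wells. My entry times will be onset, plus the released delay, minus refeeding time.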